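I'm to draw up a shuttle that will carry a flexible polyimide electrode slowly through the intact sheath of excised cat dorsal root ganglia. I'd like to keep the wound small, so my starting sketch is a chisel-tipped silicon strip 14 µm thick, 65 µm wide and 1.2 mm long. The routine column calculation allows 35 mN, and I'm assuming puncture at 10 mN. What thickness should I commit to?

That allowance assumes a pinned tip, and shuttles this slim often fold or fracture on these sheaths despite such margins. I should start from a free tip, putting K = 2 instead of 0.7 into P = π²EI/(KL)². My buckling load then shrinks to about 4 mN. Recovering it at this length L takes roughly eight times the bending stiffness EI, or twice the thickness. I also want P to be triple the puncture force, which could be 25 mN for a thicker strip. Aiming for 75 mN, I'll draw the shuttle at 37 µm.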